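What still glows in a scalded worm? Brief immersion in near-boiling water kills a nematode and removes most of its natural gut fluorescence, by an unknown mechanism. Fluorescent proteins anchored in membranes nevertheless generally keep their brightness and position, although soluble ones fare badly.

Now consider Empigen, a detergent thought to leave only direct or crosslinked protein–RNA contacts. The exon junction complex clamps shut around RNA and withstands it, so pulling on even an indirectly attached subunit brings the RNA along. In each case, a treatment's destructive reputation is a poor guide to one particular signal.

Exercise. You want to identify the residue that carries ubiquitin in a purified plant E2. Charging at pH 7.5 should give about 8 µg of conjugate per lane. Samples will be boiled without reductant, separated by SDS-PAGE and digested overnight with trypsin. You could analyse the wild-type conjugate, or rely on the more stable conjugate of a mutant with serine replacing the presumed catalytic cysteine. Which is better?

Solution. The second option exchanges the real specimen for a proxy in anticipation of damage. Wherever detection needs just one persistent feature, that exchange may give up information for nothing. Boiling and digestion match the scalding and detergent, while cysteine-linked diglycine matches the reporter and the retained RNA. Relying on the mutant would leave the natural site unobserved. The match is imperfect, because those signals are held in place, whereas this one relies on abundance. Quantity therefore governs the handling.

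Choose the wild type. At this loading, expect enough thioester to survive for ordinary LC-MS/MS. Run a known charged E2 and its serine mutant as standards, omit DTT and iodoacetamide, and seek a localised 114.0429 Da addition absent from no-ATP controls. Should conjugate be scarce, denature in SDS at room temperature. If the site is missing, compare a three-hour Arg-C Ultra and Lys-C digest at pH 5 on the standards, since its benefit for diglycine is unproven.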